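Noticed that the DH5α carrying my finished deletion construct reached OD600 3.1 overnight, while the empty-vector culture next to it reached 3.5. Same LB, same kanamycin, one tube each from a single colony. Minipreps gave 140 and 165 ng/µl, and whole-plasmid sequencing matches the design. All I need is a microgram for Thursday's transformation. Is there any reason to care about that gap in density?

No, a gap of about 10% is normal between two overnight tubes, and your sequencing confirms the construct is right. At 140 ng/µl, a microgram is just over 7 µl, so keep the prep at −20 °C and go ahead on Thursday.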